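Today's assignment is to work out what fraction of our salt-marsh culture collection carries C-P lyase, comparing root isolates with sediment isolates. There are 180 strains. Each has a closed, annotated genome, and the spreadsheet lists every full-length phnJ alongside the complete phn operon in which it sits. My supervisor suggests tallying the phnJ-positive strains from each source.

I'll count each strain with phnJ once and divide by the number of strains from the same source. That is the tally my supervisor proposed, and it suits these data.

I would hesitate to rely on one gene if I were counting short reads from a mixed community. A fragment covering a few dozen amino acids can match PhnJ while belonging to a protein that does something else. In that setting, I would need several required subunits to agree in abundance, taxonomy and trend.

Here, every entry is a whole gene in a known genome, with its partners already shown beside it. There are no anonymous fragments to misassign, so separate abundance estimates for phnI and phnM would only repeat what the spreadsheet says.

A strain with two operons still counts as one carrier, and no correction for gene length or sequencing depth is needed. I'll give the numerator, denominator and percentage for roots and for sediment, and describe them as the genetic potential of our cultured strains.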